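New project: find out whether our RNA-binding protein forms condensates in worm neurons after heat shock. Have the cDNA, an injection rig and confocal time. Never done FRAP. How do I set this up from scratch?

Start by finding out whether puncta appear at near-native expression, then add FRAP. Fuse the cDNA to monomeric GFP or EYFP (A206K) with a flexible linker, and inject at about 5 ng/µl with a co-marker and filler DNA to 100 ng/µl. Avoid mNeonGreen and mCherry here, since both can form foci on their own in neuronal cell bodies that could pass for condensates. The mec-4 promoter gives you touch neurons that are easy to image. Keep three dim lines and make a tag-only control with the same promoter and similar brightness. Begin a knock-in too, because overexpression alone can drive condensation.

Grow fusion and control worms at 20°C and heat shock day 1 adults on sealed plates in a 35°C water bath, trying 15, 30 and 60 minutes. Image immediately and after one and three hours of recovery, scoring about 20 animals per condition blind. Use levamisole rather than azide, and keep mounting under ten minutes with unheated controls, since mounting stress can itself induce granules.

For FRAP, take ten baseline frames, bleach one punctum by about 70% with a brief full-power 488 nm pulse (514 nm for EYFP), then image at low power every half second for 30 seconds and every five seconds for three minutes. Subtract background, correct against an unbleached region and normalise to baseline. Report half-time and mobile fraction from 15 or so cells in separate animals. Practise on the tag-only control first.

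Reversible puncta that fuse and recover support dynamic condensates, although FRAP alone doesn't prove phase separation. Poor recovery could mean either a stable granule or a tag aggregate, so confirm those puncta with a second fluorophore. A tagged GTBP-1 marker will tell you whether they are stress granules.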